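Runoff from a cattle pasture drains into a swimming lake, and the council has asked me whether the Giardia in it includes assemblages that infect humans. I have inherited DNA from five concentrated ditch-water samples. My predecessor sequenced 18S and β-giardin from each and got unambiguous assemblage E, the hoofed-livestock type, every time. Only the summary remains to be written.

I must mark all five "undetermined" until an assay capable of exposing B has succeeded. Ditch water pools cysts, PCRs amplify assemblages unevenly, and these two often share a blindness to B, so their agreement cannot exclude it.

Next I will add glutamate dehydrogenase and assemblage-specific PCRs. The evidence I know is slight and concerns pet faeces, so I will verify coverage using known mixtures in ditch extract. One dependable A or B result makes a sample positive. I will report "none detected" only where tests covering both actually worked.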